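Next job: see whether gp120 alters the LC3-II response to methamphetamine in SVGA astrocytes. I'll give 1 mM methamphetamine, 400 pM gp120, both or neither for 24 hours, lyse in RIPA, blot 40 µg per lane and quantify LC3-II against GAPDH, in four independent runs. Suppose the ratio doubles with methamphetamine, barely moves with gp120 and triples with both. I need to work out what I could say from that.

The four conditions allow the combined response to be compared with the separate ones. With untreated cells set to 1, methamphetamine gives 2 and gp120 perhaps 1.1. Independent effects would predict about 2.1 if additive or 2.2 if multiplicative. A value of 3 exceeds both, with the methamphetamine-associated increase roughly doubling when gp120 is present.

One concern is the denominator. GAPDH can saturate at 40 µg per lane and conceal unequal loading. To produce the extra signal, though, the combination lanes would need roughly 40% more protein, or treatment would have to lower GAPDH by nearly 30%, consistently across four runs. Neither is likely with measured loading, and a total-protein stain would reveal either.

The more substantial issue is what LC3-II represents. Its level rises when autophagosomes form faster and also when lysosomes clear them more slowly. Methamphetamine is a membrane-permeant weak base with a pKa near 10, so at 1 mM it can accumulate in acidic compartments and raise their pH. Over 24 hours, impaired clearance could plausibly account for much of the doubling. Gp120 might then worsen that impairment, or cause a modest increase in formation that becomes visible only when clearance is slow. This limits the mechanistic interpretation but leaves the measured difference intact.

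The result would support saying that 400 pM gp120, with little effect alone, enhances the LC3-II accumulation caused by 1 mM methamphetamine in SVGA cells at 24 hours, by about 50% over methamphetamine alone. It would be a greater-than-additive response at these doses, provided the interaction holds across the runs. Any further claim of increased autophagic flux would require the same four conditions with and without saturating bafilomycin A1 for the final two to four hours.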